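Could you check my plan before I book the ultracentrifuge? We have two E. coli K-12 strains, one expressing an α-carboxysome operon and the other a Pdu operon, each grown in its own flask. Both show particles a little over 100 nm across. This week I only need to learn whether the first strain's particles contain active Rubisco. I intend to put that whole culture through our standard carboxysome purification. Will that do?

Yes, go ahead. A single purification can mislead when the same cells make both α-carboxysomes and Pdu compartments, because it may recover one population and miss the other. That calls for dividing the culture between both procedures. Your operons are in separate strains, so this flask has no Pdu population to lose.

Sonicate, clarify, pellet and run your sucrose gradient as usual. Locate the shell proteins by immunoblot, assay Rubisco across the fractions, and confirm intact particles by electron microscopy. Activity that travels with intact shells supports encapsulation.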